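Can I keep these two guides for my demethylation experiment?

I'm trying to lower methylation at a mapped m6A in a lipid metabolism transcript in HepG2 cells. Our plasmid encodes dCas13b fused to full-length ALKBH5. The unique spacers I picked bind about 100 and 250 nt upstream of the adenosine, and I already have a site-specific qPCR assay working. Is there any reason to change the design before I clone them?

Keep them. Guides beside the site become a problem with inactive LwaCas13a joined by a short linker to just the ALKBH5 catalytic domain. That editor seems to need a spacer covering the adenosine and can fail a few bases away. You have full-length ALKBH5 on dCas13b, which is reported to act over hundreds of bases or more, so your distances are reasonable. Clone both, include non-targeting and catalytically inactive controls, and take forward whichever lowers methylation more in your assay. Check other mapped sites on the transcript too, since they may also be within reach.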